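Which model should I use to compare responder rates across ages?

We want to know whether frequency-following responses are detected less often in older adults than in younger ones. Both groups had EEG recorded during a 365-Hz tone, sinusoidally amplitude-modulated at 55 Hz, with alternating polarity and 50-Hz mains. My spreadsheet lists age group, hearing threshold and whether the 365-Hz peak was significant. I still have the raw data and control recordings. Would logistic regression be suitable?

Best answer: These peaks arise when neurons phase lock to components of the sound, and yours has three: the 365-Hz carrier and sidebands at 310 and 420 Hz. In some healthy people, only a sideband response rises above the noise. Your spreadsheet calls them nonresponders, which lowers the rates and could distort the age comparison.

Logistic regression is suitable once you rebuild that outcome. None of the three frequencies is a mains harmonic, so test them all in everyone. Take the difference between polarity averages and compute an unpadded spectrum over whole cycles of all three. Divide each target's power by the average of 20 surrounding bins, omitting mains and other response frequencies. Code a responder whenever any ratio tops 4.54, the F(2, 40) threshold for 0.05/3.

Check false positives on equally many silent epochs and leakage with the tube clamped. Little is known about whether sideband-only responses vary with age, so tabulate them by group. Compare noise and trial counts as well, since non-detection alone does not show impairment.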